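Grow production moss without sugar, and add auxin to raise yield

In at least one Physcomitrella line making a recombinant protein from the actin5 promoter, sugar sharply lowers the product measured by ELISA in tissue extracts. In illuminated shaken flasks of protonema, 1% glucose leaves about 15-fold less product per gram than sugar-free medium after two weeks, with no detectable gain in growth. With 1% sucrose in the light, the loss comes late. Cultures already adapted to sucrose for two weeks match sugar-free ones a week into the run, yet read zero by two to three weeks. In the dark, sucrose-fed cultures give almost no product.

It is tempting to add sugar for more biomass, or to encourage caulonema, a filament type that auxin promotes and glucose reportedly does too. Doing so can cost most of your measurable product, and an early sample can miss the loss.

The cause is unknown. Sugar-fed tissue could make less protein or degrade it faster, or phenolics could hide the protein from extraction or assay. Whichever applies, grow in the light in sugar-free Knop ME medium by default.

To raise yield, add the auxin NAA at 10 µM to that medium. In flasks, this gives five to six times the untreated product per gram at one week. The benefit extends to at least one other actin5 line, but is unproven with other promoters. In 5 L batch and fed-batch reactors, addition on day 3 roughly triples product per gram and doubles total product. It also lowers peak biomass by about 40% and can hasten browning. With or without NAA, product in these reactors peaks around days 7 to 9 and then declines.

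Waiting until day 5 or 7 in fed-batch largely loses the benefit. Semi-continuous culture is an exception: with daily medium exchange from day 7, starting NAA on day 7 gives more product than starting on day 3.

The sugar penalty is unproven in other lines and setups, including other promoters and products harvested from the medium, but allow for it there. If you have a reason to use sugar, grow three flasks with it and three without, from one inoculum under the same light. Compare total product on your intended harvest day. If sugar gives more, keep it, provided the gain survives another passage in sugar. If it gives the same or less, leave it out.

Unless sugar wins that comparison, grow without it. Try 10 µM NAA beside an untreated control, on day 3 for batch or fed-batch reactors, and harvest when product peaks.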